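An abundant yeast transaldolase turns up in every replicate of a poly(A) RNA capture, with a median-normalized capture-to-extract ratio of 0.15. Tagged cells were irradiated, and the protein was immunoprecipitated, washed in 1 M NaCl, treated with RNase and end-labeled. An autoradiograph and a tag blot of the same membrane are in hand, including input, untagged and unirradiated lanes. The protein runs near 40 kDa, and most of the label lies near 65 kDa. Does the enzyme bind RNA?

Calling the 65 kDa band a contaminant could discard the binding form. To see why, let form i have recovered amount Nᵢ, crosslinked fraction cᵢ and labeling efficiency eᵢ. Its background-subtracted radioactivity is Rᵢ ∝ Nᵢcᵢeᵢ, and its unsaturated tag signal is Tᵢ ∝ Nᵢ. Hence:

Rᵢ/Tᵢ ∝ cᵢeᵢ.

A scarce form that crosslinks well can therefore dominate the autoradiograph while barely showing on the blot. If it alone is labeled and makes up a fraction f of the recovered protein, then Rᵢ/ΣT = f × Rᵢ/Tᵢ. At f = 0.05, pooling understates its labeling twentyfold.

The procedure follows from this. Expose the blot long enough to reveal minor forms, match each UV-dependent, tag-dependent radioactive band to them, and compute each ratio separately. Unmatched label may belong to a partner. Because eᵢ remains in the ratio, a blank 40 kDa band may still bind RNA.

Neither the ratio nor presence without UV tells you when a form arose. Before reporting a subpopulation, exclude cleavage after lysis using lysate incubation and protease inhibitors, especially for any faster band.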